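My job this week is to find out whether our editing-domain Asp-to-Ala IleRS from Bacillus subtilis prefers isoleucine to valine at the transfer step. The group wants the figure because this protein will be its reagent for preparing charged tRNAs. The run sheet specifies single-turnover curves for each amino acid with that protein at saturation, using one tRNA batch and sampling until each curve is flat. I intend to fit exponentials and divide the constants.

Could the mutation distort this? It slows steady-state isoleucine charging three- to fourfold in some IleRSs, and transfer as well in a eukaryote-like bacterial one. That matters when someone borrows a wild-type rate as the baseline or stops sampling on a wild-type timetable. Here both curves come from the mutant, both run to completion, and the mutant is the enzyme we care about. Whatever the substitution does is already part of what I'm asked to measure. I'll follow the sheet, fit the two curves and report k(Ile)/k(Val).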